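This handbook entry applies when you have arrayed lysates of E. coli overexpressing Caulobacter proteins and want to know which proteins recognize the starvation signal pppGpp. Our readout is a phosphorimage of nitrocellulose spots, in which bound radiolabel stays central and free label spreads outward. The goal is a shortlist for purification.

A shortlist from one quick pass may omit selective binders, because GTP-binding proteins capture the probe and can obscure them. Challenging only the shortlist with competitor cannot recover those omissions.

1. Try 100 µM unlabeled GTP on empty vector, a GTPase and a selective binder. Only the last should keep its signal. Adjust otherwise, because this concentration is not an established optimum.
2. **Run the entire collection with and without GTP before any repeats.** Quieting the background can expose proteins you would never have retested.
3. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal. This corrects for free probe in the center.
4. Score each plate and condition separately, leaving out controls, because the distributions differ. Z is (fraction bound − mean)/standard deviation.
5. Accept Z above 2.5 in either run. Demanding both loses newly exposed proteins and those that also bind GTP.
6. Review raw fractions, since a tighter spread alone raises Z.
7. Measure purified-protein binding curves, because the typical yield of real extra targets is unknown.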